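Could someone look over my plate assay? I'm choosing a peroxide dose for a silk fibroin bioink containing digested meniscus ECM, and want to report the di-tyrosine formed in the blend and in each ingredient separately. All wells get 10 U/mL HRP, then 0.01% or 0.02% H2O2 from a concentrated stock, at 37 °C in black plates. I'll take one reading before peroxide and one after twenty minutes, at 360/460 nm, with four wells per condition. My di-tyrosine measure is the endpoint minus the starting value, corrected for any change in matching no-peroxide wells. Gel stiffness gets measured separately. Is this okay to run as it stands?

HRP and peroxide couple tyrosines, so I would expect fluorescence to rise in silk, with the starting read removing background. The 360/460 setting is well off the di-tyrosine peak near 315/410, but broad filters can catch its tail. Peroxide at roughly 3 to 6 mM is reasonable for silk, the concentrated stock makes dilution negligible, and four wells should handle pipetting scatter.

Could a well form di-tyrosine and yet show no rise, or even a fall? Meniscus ECM is rich in long-lived collagen, whose crosslinks and glycation products fluoresce in this very region. Peroxide, especially with HRP, could oxidise some of those fluorophores. Collagen also has little tyrosine, so the new signal may be small beside the background being lost. The subtraction assumes that this background behaves identically with and without peroxide. The no-peroxide wells capture warming, settling and photobleaching, but cannot capture oxidative bleaching.

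For silk alone, with abundant tyrosine, I expect new fluorescence to dominate. For ECM, I think an underestimate or a negative value is a serious possibility, and the blend could be biased differently at each dose. Stiffness will help choose the dose, but cannot tell me how much di-tyrosine formed.

I would not run it unchanged for that purpose. I would add peroxide wells without HRP for each material and dose, treating a fall as evidence of bleaching, although a flat result would not exclude enzyme-driven loss. For the reported di-tyrosine comparison, I would use HPLC of hydrolysed samples against an authentic standard, keeping the plate result as net fluorescence change.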